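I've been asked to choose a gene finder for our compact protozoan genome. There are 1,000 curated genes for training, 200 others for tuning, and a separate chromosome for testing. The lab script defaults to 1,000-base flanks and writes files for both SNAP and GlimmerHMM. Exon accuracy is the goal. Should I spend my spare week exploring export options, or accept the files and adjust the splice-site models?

The usual worry would be testing on training genes, but these sets are already separate.

What bothers me more is that two differently built tools would inherit one default. Equal conditions can leave one candidate near its peak and another well short. Fat cells adapted to 31°C show this: their maximal respiration beats that of controls at 31°C, yet for unknown reasons the advantage can vanish when both are assayed at the customary 37°C.

My equivalent of assay temperature is the flank. With this many training genes, SNAP can be about ten points worse in exon sensitivity and specificity at 1,000 bases than at 250, whereas GlimmerHMM stays level or gains a little. I couldn't have deduced that, and its cause is untested. But I could spend the week polishing a handicapped SNAP and then wrongly drop it.

So the export comes first. Flank length can cancel the benefit of quadrupling the training set, and each finder needs its own choice. I'll export identical genes at 250, 500 and 1,000 bases, shift the exon coordinates, and confirm that none drop out. I'll train all six combinations and select by exon scores on the tuning genes, keeping separate exports if the preferences differ. Once the ranking survives resampling of the training genes, I'll score the test chromosome once.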